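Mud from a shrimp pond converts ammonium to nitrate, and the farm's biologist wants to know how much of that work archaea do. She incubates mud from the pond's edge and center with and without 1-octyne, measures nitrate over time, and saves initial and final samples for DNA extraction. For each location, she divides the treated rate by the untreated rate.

Let archaea produce nitrate at rate A and bacteria at rate D. The control rate is A + D, and the desired share is a = A/(A + D).

Suppose octyne spares archaea and leaves a fraction f of bacterial activity. Before appreciable growth, the treated rate is A + fD. Dividing gives

R = (A + fD)/(A + D) = a + f(1 − a).

Rearranging gives

a = (R − f)/(1 − f).

Reading R as the archaeal share therefore assumes that f is zero, which even replenished octyne cannot guarantee in sediment. A ratio of one half fits equal contributions with perfect inhibition. It also fits idle archaea and half-inhibited bacteria. Likewise, edge and center could differ only in f.

Two unknowns require a second observation. If bacteria grow only by oxidizing ammonia, their density B follows dB/dt = Y × r − k × B, with yield Y, oxidation rate r and decay constant k. An increase in B requires r above zero.

She should therefore count bacterial amoA in the saved samples. If it rises under octyne, she should fit nitrate and gene counts jointly across treatments, using literature priors for the kinetics and a separate f for each location. Integrating the fitted control rates then gives the shares.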